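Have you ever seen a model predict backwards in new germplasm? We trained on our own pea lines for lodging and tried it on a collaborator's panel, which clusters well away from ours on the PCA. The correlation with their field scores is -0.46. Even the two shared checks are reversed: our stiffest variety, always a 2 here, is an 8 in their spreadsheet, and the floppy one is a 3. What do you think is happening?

Your collaborator is almost certainly scoring in the opposite direction. Both conventions are used in peas: a 1 to 9 scale can measure lodging, where 9 is flat, or standing ability, where 9 is upright. The checks give it away, because their field scores are reversed without your model being involved at all. Genetic distance usually pulls accuracy towards zero and would rarely produce a negative correlation that strong.

Ask them for their scoring key, including what each end means and the growth stage at scoring. If it is a reversed 1 to 9 scale, subtract each score from 10. Your stiff variety becomes a 2, the floppy one a 7, and the correlation +0.46, which is respectable for such a distant panel. Keep the original column and record the conversion so that nobody flips it twice.

If they say their scale matches yours, compare the spreadsheet with the original field book or plot photographs, looking for a recoded column or swapped check labels. Should only the checks prove to be swapped, confirm that both genotype files count the same allele at each SNP, since reversed coding can also invert predictions.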